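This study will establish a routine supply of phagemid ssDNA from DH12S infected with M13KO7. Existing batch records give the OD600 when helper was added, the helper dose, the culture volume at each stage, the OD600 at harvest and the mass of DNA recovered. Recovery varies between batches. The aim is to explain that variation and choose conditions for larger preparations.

The primary predictor will be the cell count at infection, calculated as OD600 × 8 × 10⁸ × mL using the values at helper addition. Batches below MOI 3 will be flagged as possibly incompletely infected. Normalizing to harvest biomass would mislead, because output in this system follows the initially infected population, and later growth cannot be relied on to add producers.

Batches diluted after infection will be analyzed separately, as they may contain no detectable product. We expect infection near OD600 0.6 to give several times the yield of infection at 0.05–0.1, with no benefit above MOI 3–5.

Because findings differ among laboratories, we will verify this locally. Replicate cultures will be infected at OD600 0.1 or 0.6 at MOI 3, then split into diluted and undiluted portions. Particles from 1 mL of each will be digested with SDS and proteinase K and compared on 0.7% agarose.

If the pattern holds, production will use parallel 200 mL cultures in 2 L baffled flasks, each infected near 0.6 at its final volume.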